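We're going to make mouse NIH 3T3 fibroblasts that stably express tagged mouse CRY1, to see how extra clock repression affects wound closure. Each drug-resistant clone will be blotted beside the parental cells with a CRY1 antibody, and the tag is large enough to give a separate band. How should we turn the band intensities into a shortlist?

Let P be parental CRY1, E a clone's endogenous CRY1 and T its tagged CRY1, all normalized to actin. The clone's gain is T − (P − E). Whenever the endogenous loss exceeds T, the gain is negative despite expression. A tagged CRY1 line can show such a deficit while repressing its targets, though whether 3T3 cells do needs checking.

Before discarding anything, measure total CRY1 and mRNA of its target Dbp in several independent tagged-band clones and empty-vector clones. If Dbp falls reproducibly without extra protein, shortlist by tagged band and repression.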